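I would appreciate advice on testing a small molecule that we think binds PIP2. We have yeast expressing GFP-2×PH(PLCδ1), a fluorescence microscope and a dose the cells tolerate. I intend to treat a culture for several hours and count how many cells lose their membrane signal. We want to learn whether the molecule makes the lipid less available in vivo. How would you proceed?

Make PIP2 scarcer first. Otherwise, even an active binder may leave the signal unchanged, probably because your probe grips the lipid more tightly. Express myristoylated p110α, a PIP2-consuming enzyme, and tune induction to give intermediate labeling. Count labeled cells after five hours with and without compound, looking for a bigger percentage-point loss than with kinase-dead enzyme. Then check whether gentler, soluble p110α, harmless by itself, makes your tolerated dose inhibit growth relative to kinase-dead controls on identical medium. Support so far comes only from neomycin, so include it for comparison.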